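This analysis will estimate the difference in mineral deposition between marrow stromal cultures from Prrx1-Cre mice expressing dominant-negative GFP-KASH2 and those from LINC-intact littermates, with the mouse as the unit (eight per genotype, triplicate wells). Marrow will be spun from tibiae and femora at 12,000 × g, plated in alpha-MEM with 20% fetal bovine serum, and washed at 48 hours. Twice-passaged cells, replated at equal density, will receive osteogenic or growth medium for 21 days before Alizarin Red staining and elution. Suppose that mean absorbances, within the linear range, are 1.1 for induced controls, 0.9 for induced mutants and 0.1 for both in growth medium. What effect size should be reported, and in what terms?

I begin with what the absorbance represents: dye retained by calcium deposits, plus some background binding to cells and matrix. Growth-medium wells read 0.1 in both genotypes, so background is small and equal. GFP should contribute nothing meaningful to the eluate's absorbance.

Could I get this signal without osteoblast activity? Phosphate-rich osteogenic medium can cause nonspecific precipitation, which growth-medium wells don't control for. Precipitation shared by both genotypes would dilute the percentage difference while leaving the absolute difference intact. It would have to be a large part of the signal to alter the interpretation, and nothing here suggests that. Seeing stain concentrated in cell-associated nodules would be reassuring.

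I also consider which cells are in the well. Mouse marrow cultures can retain macrophages after two passages, and KASH2 could change stromal proliferation over 21 days. Equal replating and identical handling limit starting differences, but a roughly one-fifth deficit in osteogenic cells could still yield this result. That would be a route to less mineral per culture, which is the quantity being estimated. It would only undermine a claim that each osteoblast deposits less. If genotype had no effect, I would expect both induced means to be similar, within the variation between mice.

Subtracting the growth-medium values gives 1.0 for controls and 0.8 for mutants. I would therefore report a difference of −0.20 absorbance units, or 20% less induction-dependent Alizarin Red staining in mutant cultures, a ratio of 0.80. The uncorrected reduction is about 18%. I would average the triplicates and subtract background within each mouse, then give a 95% confidence interval based on eight mice per genotype, accounting for litter. These means alone cannot supply that interval, statistical significance or a standardised effect size. I would describe the result as an estimated 20% reduction in mineral deposition per well in vitro at day 21.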